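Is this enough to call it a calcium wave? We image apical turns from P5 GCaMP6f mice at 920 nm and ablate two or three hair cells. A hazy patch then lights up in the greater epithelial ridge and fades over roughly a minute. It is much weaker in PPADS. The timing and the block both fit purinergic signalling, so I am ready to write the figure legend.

It is not enough yet. Injured cochlear epithelium containing no indicator can also light up for a minute, and PPADS weakens that too, so neither observation identifies calcium.

Repeat the ablations and drug treatment in several GCaMP-negative littermates, keeping age, turn, depth, power, gain and lesion size identical. The effect is intermittent and sparsely documented, so measure it on your rig. Claim calcium if your signal follows expressing cells and both its rise above baseline (ΔF) and its drug reduction clearly exceed the negatives. Meanwhile, write "PPADS-sensitive fluorescence increase" in your legend.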